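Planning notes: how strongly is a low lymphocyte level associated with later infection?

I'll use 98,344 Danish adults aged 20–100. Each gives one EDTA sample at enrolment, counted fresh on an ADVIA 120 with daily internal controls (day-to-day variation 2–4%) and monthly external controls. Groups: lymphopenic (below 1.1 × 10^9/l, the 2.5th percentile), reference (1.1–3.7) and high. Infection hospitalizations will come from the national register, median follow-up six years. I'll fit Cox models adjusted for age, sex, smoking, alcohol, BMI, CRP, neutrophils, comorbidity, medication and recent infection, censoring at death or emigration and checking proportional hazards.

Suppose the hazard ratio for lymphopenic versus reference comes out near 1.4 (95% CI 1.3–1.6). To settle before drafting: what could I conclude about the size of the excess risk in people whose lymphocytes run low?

The people you want to describe are those whose lymphocytes run low, whereas your groups are defined by who was low on one day. Your controls show that the analyser is precise, but counts also move with time of day, stress and minor illness, and they drift over years. Biological variation of roughly 10–20% dwarfs the analytical 2–4%. Selecting the bottom 2.5% therefore collects many people caught in a dip, whose usual counts are nearer the middle. If risk follows the usual level, the groups differ less than their baseline counts suggest, and the hazard ratio is diluted.

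For that to be negligible, counts taken years apart would need to correlate at about 0.9 or better. A rough, more realistic figure is 0.5–0.7. Dividing the log hazard ratio by that factor turns 1.4 into roughly 1.6–2.0, so the excess could be half as large again or more. This is only illustrative, because the correction assumes an approximately log-linear relationship. Neither your sample size nor your covariates remove the dilution, and the confidence interval does not reflect it.

Undiagnosed illness could push the other way by both lowering counts and causing admissions. Adjusting for CRP, comorbidity, medication and recent infection should limit this, and excluding the first two years of follow-up would show whether it matters much. It bears mainly on any causal claim.

You could conclude that one count below 1.1 × 10^9/l is associated with about a 40% higher adjusted hazard of infection hospitalization. For people who habitually run low, that probably understates the association. Obtain repeat counts in a representative subset, ideally several years apart, estimate the regression dilution ratio, and report both the observed and corrected estimates, preferably with a continuous calibration model. Without repeats, present 1.4 as the single-measurement association and show the correction as a sensitivity analysis.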